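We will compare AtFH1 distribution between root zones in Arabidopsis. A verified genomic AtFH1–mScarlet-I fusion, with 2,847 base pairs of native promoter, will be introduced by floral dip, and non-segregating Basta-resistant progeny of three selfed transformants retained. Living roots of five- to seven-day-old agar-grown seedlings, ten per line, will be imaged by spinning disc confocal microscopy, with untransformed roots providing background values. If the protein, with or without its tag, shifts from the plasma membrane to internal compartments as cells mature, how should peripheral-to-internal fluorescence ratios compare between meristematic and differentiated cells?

Let's draw a meristematic cell and a differentiated cell, and ask what differs besides the protein's address. Expression level and illumination scale both parts of a within-cell ratio, so they largely cancel. Background is additive and doesn't cancel, but we can subtract it using the matching zone and depth in our untransformed roots.

Could the insertion create the pattern? A rearranged copy or disrupted host gene might make one line peculiar, and uniform Basta resistance wouldn't exclude that. However, both zones in each root carry the same insertion, and three independent transformants would have to share the same developmental artefact to mislead us. That is very unlikely if the lines agree.

Cell geometry deserves more attention because it doesn't cancel. A mature cell has a large vacuole that presses its cytoplasm and tonoplast close to the plasma membrane. If we called a broad outer ring peripheral and sampled only an empty vacuolar centre, we could hide or even reverse the shift. We should therefore define the periphery narrowly, ideally with a brief FM4-64 stain suitably separated from the mScarlet signal, and include puncta, strands and resolvable tonoplast in the internal measurement. Places where the tonoplast pulls away around the nucleus help us tell the membranes apart. Any protein delivered into the vacuole should remain at least partly visible, because mScarlet-I is fairly acid tolerant, although luminal signal may be cleaved tag.

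With the compartments assigned that way, we expect a higher peripheral-to-internal ratio in meristematic cells and a lower ratio in differentiated cells, in the same direction across all three lines. Since the untagged protein is assumed to behave the same way, that decline would reflect AtFH1's developmental redistribution, although its numerical size would also depend on cell geometry.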